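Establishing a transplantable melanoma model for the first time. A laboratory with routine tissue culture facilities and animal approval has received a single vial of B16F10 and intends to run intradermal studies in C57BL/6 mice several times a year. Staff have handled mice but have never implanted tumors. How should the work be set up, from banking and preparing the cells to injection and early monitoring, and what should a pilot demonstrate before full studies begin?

Bank the line first, then run a pilot of about ten mice. Consistent cell condition and injection depth matter most.

1. Thaw into DMEM with 10% fetal bovine serum, split first at 50 to 60% confluence and stay below 80% at every passage. Freeze about ten master vials early, in serum-containing medium with 10% DMSO, and expand one into 20 to 30 working vials. Store in liquid nitrogen, check recovery, and complete mycoplasma, identity and required rodent pathogen testing.
2. Thaw a working vial in time for three to five passages before each study. Harvest at 50 to 70% confluence, since overgrown cells turn dark and dendritic and take poorly. The pellet should be gray to white at every spin. If it turns black, thaw a new vial even if viability is high. Wash twice in PBS or HBSS, strain and count, aiming for at least 95% viability.
3. Resuspend at 2 million cells per ml, giving 100,000 in 50 µl. Prepare double the volume needed, keep it on ice and inject within an hour, mixing before each loading.
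4. Practice with dye on cadavers. Use mice of one sex and supplier, aged 7 to 9 weeks, and clip the flank a day ahead.
5. Under isoflurane, stretch the skin and insert a 29 or 30 gauge needle bevel up, almost flat. Inject slowly and pause before withdrawing. A tense, pale bleb confirms intradermal placement, while a soft, diffuse swelling means you went too deep. Record misses and leaks.
6. Check the mice daily and measure three times weekly from day 5, calculating length x width x width / 2. Expect dark spots around days 5 to 8 and endpoints at roughly two to three weeks. Agree on size and ulceration criteria beforehand, because intradermal tumors often ulcerate before reaching the size limit.

The pilot should show at least 90% take, similar results between operators and a usable treatment window before ulceration. Use its variability to set group sizes. Pigmentation varies with subline and medium, so photograph a pellet from a sparse culture as your reference and record color alongside tumor sizes. If take is poor, review bleb records, culture density and pellet color before trying 200,000 cells. If tumors progress too quickly, try 50,000. Subcutaneous implantation is easier and tends to ulcerate later, so consider it when the dermal location is not essential.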